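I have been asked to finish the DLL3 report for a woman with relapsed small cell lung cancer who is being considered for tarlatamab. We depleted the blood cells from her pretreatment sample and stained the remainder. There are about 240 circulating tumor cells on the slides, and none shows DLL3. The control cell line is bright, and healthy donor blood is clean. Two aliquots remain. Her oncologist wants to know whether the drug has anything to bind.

Before I write "no target", I need to know what our antibody binds. Its datasheet says the cytoplasmic tail, whereas tarlatamab binds the extracellular domain. Altered splicing could change the tail and spare the drug's site. My bright control says nothing about her splicing, and scoring more cells would only repeat the same blind spot.

I will stain one aliquot, unpermeabilized, with an extracellular antibody validated under our fixation conditions, preferably one matching the drug's site. From the other, I will amplify and sequence the transcript's tail-encoding region alongside the positive line. Total transcript counts would not separate isoforms.

Surface staining with altered tail splicing would support a false negative. Two negative stains with little transcript would support low expression in these cells. The evidence for this mechanism is thin, and these checks are not clinically validated.

Today I will report: "DLL3 cytoplasmic epitope not detected. The extracellular domain was not assessed, so tarlatamab binding is undetermined." I will add that low staining is unfavorable on average, but should not alone exclude her from treatment.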